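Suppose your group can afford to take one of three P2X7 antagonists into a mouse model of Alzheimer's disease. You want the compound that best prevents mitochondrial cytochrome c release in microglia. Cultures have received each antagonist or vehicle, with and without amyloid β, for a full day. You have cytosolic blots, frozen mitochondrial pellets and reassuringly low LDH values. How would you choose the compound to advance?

Your choice should rest on how much cytochrome c the mitochondria keep. It is tempting to pick the faintest cytosolic band, but microglia appear to export released cytochrome c in microvesicles, and loading seems to depend on P2X7. An antagonist could reduce both release and export, leaving the cytosolic band unchanged or even darker. You might reject your best compound. Low LDH offers no protection, because intact cells shed vesicles.

Blot those frozen pellets now, then repeat the experiment with every well's medium saved. Spin it at 800 × g for 10 minutes at 4°C, and pool the pelleted cells with the adherent ones. Spin the supernatant at 10,000 × g, starting with 30 minutes. Lyse this vesicle pellet and add a fixed loading standard, such as 1 µg of carbonic anhydrase.

Next, count and fractionate the cells, using digitonin titrated for your line. Blot known cell equivalents of mitochondria, M, cytosol, C, and vesicles, V. You must measure vesicular cytochrome c itself, since similar amounts of vesicles can carry very different cargo.

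Now comes the calculation that decides the choice. Divide M by a marker that treatment leaves unchanged, such as VDAC, to get m. For each compound and for vehicle, calculate L = 100 × (1 − m_treated/m_untreated), where untreated means the matching culture without amyloid. Subtract each compound's L from the vehicle's L. That gives protection in percentage points, which you report with a confidence interval across independent experiments, alongside C and V.

The evidence for export is narrow, so check your accounting. Probe the vesicle pellet for mitochondrial markers. If total cytochrome c is conserved, the amyloid-induced change in (C + V)/(M + C + V) should give the same ranking as L. If some is missing, assay the leftover medium and call L net depletion, since degradation or reduced synthesis could contribute. Then favor the compound that most convincingly reduces the loss.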